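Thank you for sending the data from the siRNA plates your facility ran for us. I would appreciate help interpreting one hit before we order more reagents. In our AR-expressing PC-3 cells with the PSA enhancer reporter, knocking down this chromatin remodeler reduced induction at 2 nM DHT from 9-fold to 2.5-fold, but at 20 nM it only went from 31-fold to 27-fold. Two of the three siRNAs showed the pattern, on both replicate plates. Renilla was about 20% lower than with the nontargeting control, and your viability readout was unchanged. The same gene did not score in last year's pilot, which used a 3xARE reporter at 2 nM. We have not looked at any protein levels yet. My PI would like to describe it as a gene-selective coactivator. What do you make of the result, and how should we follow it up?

My best reading is that knockdown reduces sensitivity to DHT, since the higher dose largely overcomes it. That fits a coactivator, but also simply having less AR. "Gene-selective" is premature, because the pilot was a separate experiment, and PSA reporters can need more DHT and respond more steeply than tandem elements. A small general loss of sensitivity could therefore cut PSA induction sharply at 2 nM while barely affecting 3xARE. That difference doesn't hold everywhere, so check it in your cells (step 2). The modest Renilla drop is unlikely to explain the pattern.

I would follow up in this order:

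1. Blot for AR and the remodeler with all three siRNAs, with and without DHT. Lower AR would suggest an effect on its stability or expression, including from the vector promoter. If the inactive siRNA depletes the remodeler equally well, suspect off-target effects.
2. Run both reporters together, with and without knockdown, using vehicle and 0.01 to 100 nM DHT, including 2, 3 and 5 nM to catch a steep rise. Similar rightward shifts would argue against selectivity. Inspect raw firefly too, since higher basal activity also reduces fold induction.
3. If the hit holds, rescue it with an siRNA-resistant construct, or confirm it by CRISPR interference.
4. Measure endogenous KLK3, TMPRSS2 and FKBP5 after knockdown in LNCaP or VCaP, since transient reporters lack normal chromatin.

I would order only the antibodies for now, and describe it as a candidate modulator of androgen sensitivity. Your PI's description becomes reasonable if AR is unchanged and only some targets are affected across the dose range.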